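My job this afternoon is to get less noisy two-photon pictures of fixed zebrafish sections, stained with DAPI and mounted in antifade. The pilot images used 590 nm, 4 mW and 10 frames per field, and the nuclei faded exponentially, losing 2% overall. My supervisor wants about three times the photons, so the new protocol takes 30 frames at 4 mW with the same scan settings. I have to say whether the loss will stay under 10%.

I will go ahead with 30 frames and budget three times the bleaching dose. Scaling needs care when laser power changes, because the familiar cubic rule can greatly overstate how fast mounted DAPI fades near 590 nm. Here both protocols use 4 mW, so the power ratio is 1 and the exponent has no effect on my answer. The fading rate per frame stays the same, and I can simply extend the pilot decay. The expected loss is 1 − 0.98³, or about 6%, which is comfortably inside our limit.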